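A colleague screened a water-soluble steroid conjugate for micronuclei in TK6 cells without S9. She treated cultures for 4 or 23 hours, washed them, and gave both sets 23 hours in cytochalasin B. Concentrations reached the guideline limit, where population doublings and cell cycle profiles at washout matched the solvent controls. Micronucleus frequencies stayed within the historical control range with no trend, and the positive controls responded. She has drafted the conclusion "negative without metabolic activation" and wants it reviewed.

Her conclusion is sound. A steroid that tests negative after a day of treatment does deserve a second look, because oestradiol can pass that schedule and still induce micronuclei when left on for 48 hours. The likely, though unproven, reason is that it holds cells in G1, so that few go through mitosis while it is present. A suspected weak genotoxicant that slows the cycle therefore warrants a 48-hour exposure, followed by recovery, before anyone calls it negative.

This conjugate does not slow the cycle. At the highest concentration required, the cells doubled as often as the controls and accumulated in no phase. They were dividing in the presence of the compound throughout treatment, so the 23-hour arm gave it the intended opportunity to act. A longer arm is not called for.

She should submit the report with its present conclusion, tabulating micronucleus frequencies, relative population doubling and control ranges for both schedules. She should also state that the guideline limit determined the top concentration, which explains the absence of cytotoxicity.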